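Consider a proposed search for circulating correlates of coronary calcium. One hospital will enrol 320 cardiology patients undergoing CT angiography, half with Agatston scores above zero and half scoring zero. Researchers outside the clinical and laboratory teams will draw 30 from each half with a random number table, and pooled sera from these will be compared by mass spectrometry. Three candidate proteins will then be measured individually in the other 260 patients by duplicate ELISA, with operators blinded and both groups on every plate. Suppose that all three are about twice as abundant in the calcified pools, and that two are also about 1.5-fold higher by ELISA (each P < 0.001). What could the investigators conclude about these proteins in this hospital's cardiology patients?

The discovery patients could differ from the rest, but independent random selection leaves only chance imbalance. That imbalance, or one extreme serum dominating a pool, could nominate a false candidate or hide a real one. It could not make a false candidate replicate at P < 0.001 in 260 separate patients. Shrinkage from twofold to 1.5-fold is unsurprising after selecting promising hits and changing assays.

Serum preparation also does more than remove cells: clotting releases platelet proteins and activates proteases. To manufacture these results, however, tubes, clotting times or storage would have to differ substantially by calcium status in both patient sets. Nothing suggests that in this single-hospital design. Mixed plates and blinding address assay bias, while agreement between mass spectrometry and ELISA makes antibody interference an unlikely explanation.

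Patients with calcium will probably be older and may have more diabetes or renal impairment. Such differences could account for some or all of a 1.5-fold elevation, which limits claims of independence but leaves the association itself intact.

The investigators could conclude that two proteins are replicated serum correlates of detectable coronary calcium in this hospital's cardiology patients undergoing CT angiography, with about 1.5-fold the better estimate of the difference. The third remains unconfirmed. Causation, predictive value beyond clinical risk factors and applicability elsewhere would each need further evidence.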